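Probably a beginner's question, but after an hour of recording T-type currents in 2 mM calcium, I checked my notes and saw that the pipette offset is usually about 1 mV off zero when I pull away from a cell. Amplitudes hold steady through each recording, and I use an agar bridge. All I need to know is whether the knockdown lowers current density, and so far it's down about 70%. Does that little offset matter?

No, it doesn't matter. An offset of about 1 mV at the end of a recording is normal electrode drift, and people commonly accept 2 to 3 mV or a little more. Near the peak of the current-voltage curve, stepping from a well-hyperpolarized potential, it would change a T-type current by a few percent at most. That can't produce a 70% reduction, and it should affect control and knockdown cells alike.

You don't need to correct anything or discard any cells. Keep zeroing just before you seal and noting the offset afterward, and rechloride the wires if it starts creeping toward 5 mV. Carry on collecting, ideally alternating control and knockdown cells on the same days, and compare their peak pA/pF.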